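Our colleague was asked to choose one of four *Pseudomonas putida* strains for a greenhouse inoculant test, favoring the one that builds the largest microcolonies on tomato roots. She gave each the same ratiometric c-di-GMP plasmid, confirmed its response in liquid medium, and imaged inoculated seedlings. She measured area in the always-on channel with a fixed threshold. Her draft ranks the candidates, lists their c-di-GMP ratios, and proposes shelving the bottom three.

The ranking is not ready to support that decision. Identical plasmids can have unequal effects, since cells richer in c-di-GMP make more reporter. If that disturbs clustering on roots, her best candidate could rank last. Neither the liquid test nor consistent thresholding would reveal it.

She should rank versions marked only with constitutive GFP, on their own seedlings, counting roots with no microcolonies too. Most plants should go to these groups, with smaller sensor groups run at the same dose and imaging time.

Before retaining any ratio, she should confirm that the strain's microcolonies have similar area, abundance and compactness under both labels, looking first at the brightest responder. An mCherry-only version can arbitrate a conflict. Where the labels agree, she can divide responsive by constitutive fluorescence after subtracting backgrounds. Elsewhere, the draft should say that c-di-GMP on roots could not be determined reliably and label off-plant readings as indirect.

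The concern rests on limited observations in squid, and her plasmid may prove harmless. This comparison will tell her before she shelves anything.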